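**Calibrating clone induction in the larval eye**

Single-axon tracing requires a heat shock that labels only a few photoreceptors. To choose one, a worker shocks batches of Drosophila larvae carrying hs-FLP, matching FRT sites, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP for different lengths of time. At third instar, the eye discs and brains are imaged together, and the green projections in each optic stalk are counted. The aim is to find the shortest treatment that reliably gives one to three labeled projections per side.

The baseline for this calibration is one green bundle per stalk. Bolwig's nerve, which serves the larval eye, expresses GFP in this genotype even though Tub-Gal80 is present. A raw count can therefore make a shock that induces no clones look ideal, since every stalk appears to hold a single labeled projection.

Begin with an unshocked batch of the complete genotype. The nerve's labeling is supported only by limited qualitative observation, and this batch shows whether it holds in the stock at hand. A lone bundle is no reason to reject the stock. Missing Gal80 is indicated when the entire photoreceptor field is green.

In each shocked specimen, image the whole disc, stalk and lobe. Locate the bundle that arrives from the mouth hook region, has no cell bodies in the disc and terminates in the larval optic neuropil, and leave it out. Count the remaining projections only if they lead back to green disc cells. Specimens lacking such cells must score zero. Choose the shock duration from these corrected counts.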